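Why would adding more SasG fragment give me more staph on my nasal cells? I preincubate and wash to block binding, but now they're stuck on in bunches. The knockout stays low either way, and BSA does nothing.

Your fragment is most likely acting as glue. SasG binds nasal cells through its A domain, but its B repeats (G5 and E domains) also pair with one another in the presence of zinc. A fragment containing both could attach to the cell, survive your wash, and catch SasG on the bacteria, so more fragment means more docking sites. The knockout staying low fits, because it has no SasG to pair with.

If your construct has no B repeats, the better bet is aggregated or self-associating fragment capturing bacteria. Free fragment carried through the wash could also clump them in suspension.

I would check the construct boundaries, then work through these:

1. Mix the fragment with wild type and knockout separately, without nasal cells, in your assay buffer. Look under the microscope after 30 to 60 minutes. Clumping of only the wild type, beyond its buffer control, supports SasG-dependent bridging. A negative result doesn't exclude bridging on a surface, so also test whether immobilised fragment captures only the wild type.
2. Repeat this and the adhesion assay with about 50 to 100 µM DTPA, then with zinc added back in slight excess. Simply omitting zinc may not prevent clumping. Bunches that disappear and return point to the B repeats. Include controls without fragment, and use HEPES-buffered saline because phosphate precipitates zinc.
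3. Block with the A domain alone, at roughly 0.1 to 10 µM. This is the likeliest fix. Cleave off any His tag, which can also associate through zinc, or GST, which dimerises.
4. Use the monomer peak from gel filtration promptly, and wash the cells three times before adding bacteria. If this alone cures it, aggregates or carryover were responsible.

If clean A domain still gives bunches, try covering the ligand with a different adhesin that shares it. The A domain of S. epidermidis Aap is a candidate, but it is related to SasG, so check that it doesn't capture your bacteria too. Run an equimolar nonbinding domain alongside. Alternatively, block the bacteria with Fab fragments against the SasG A domain. Whole IgG can agglutinate them and binds protein A.

When scoring, count attachment sites per cell separately from bacteria per bunch. Your existing images may already show fewer single bacteria, with genuine blocking hidden beneath the clumps.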